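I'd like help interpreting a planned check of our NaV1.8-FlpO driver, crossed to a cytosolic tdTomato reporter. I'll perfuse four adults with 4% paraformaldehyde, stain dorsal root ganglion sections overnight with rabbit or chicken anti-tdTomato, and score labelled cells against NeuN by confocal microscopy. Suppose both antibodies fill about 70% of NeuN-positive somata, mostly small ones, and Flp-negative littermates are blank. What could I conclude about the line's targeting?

Satellite glia wrap ganglion neurons so tightly that glial reporter could be mistaken for neuronal labelling. That would appear as thin rims around unlabelled cell bodies, however. You are describing filled, NeuN-positive somata in confocal sections, with two different antibodies agreeing, so glial signal cannot plausibly account for your count. The blank Flp-negative littermates also show that the signal depends on Flp, which argues against both reporter leak and nonspecific staining.

The proportion and sizes fit as well. The NaV1.8 lineage makes up roughly two-thirds to three-quarters of mouse dorsal root ganglion neurons, including most small nociceptors and some larger cells. NeuN identifies neurons without giving their subtype, so a figure for cell-by-cell overlap with NaV1.8 would come from Scn10a co-labelling.

You could conclude that the line drives Flp-dependent recombination in about 70% of dorsal root ganglion neurons, predominantly small ones, which is the pattern expected of a working NaV1.8 driver.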